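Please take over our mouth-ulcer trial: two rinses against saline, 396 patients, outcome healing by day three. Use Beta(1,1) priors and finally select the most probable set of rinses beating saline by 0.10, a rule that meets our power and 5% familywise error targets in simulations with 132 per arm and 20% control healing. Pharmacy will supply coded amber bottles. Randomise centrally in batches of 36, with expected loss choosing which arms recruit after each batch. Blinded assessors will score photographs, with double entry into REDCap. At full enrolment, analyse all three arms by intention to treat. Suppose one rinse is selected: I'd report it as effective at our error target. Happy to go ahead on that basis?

The claim we want to make is about how often the whole procedure selects an ineffective rinse, so let's compare the trial that was simulated with the one we would run.

Several parts look sound. Healing by day three is known quickly enough to inform later batches. Coded bottles and blinded photograph scoring limit assessment bias, even if the rinses taste different. Beta(1,1) priors carry little weight at the planned sample size, and intention to treat suits the question.

The difficulty is that the simulations used 132 patients per arm, whereas we would let expected loss decide which arms recruit after every 36. The final arm sizes then depend on the outcomes. With about twelve patients per arm in the first batch and 20% healing, we expect only two or three saline successes, so early estimates will be noisy. An arm paused after an unusual run keeps that estimate until it recruits again. If saline is left looking too poor, both rinses benefit, while an unlucky but effective rinse may be starved of patients.

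We might argue that Bayesian posteriors remain valid under adaptive allocation. Under the model they do, but familywise error is a repeated-sampling property that depends on the allocation rule. Reaching 396 patients and analysing all three arms does not restore the simulated design. The true error could be higher or lower than 5%, and power could shift too.

I would not yet report a selected rinse as effective at the error target. Before enrolment, we should simulate the complete adaptive procedure, including cases where one or both rinses sit at the 0.10 boundary across plausible saline rates, and recalibrate the selection rule if needed. I am confident that the present simulations do not establish the target, though unsure how far from it we would land.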